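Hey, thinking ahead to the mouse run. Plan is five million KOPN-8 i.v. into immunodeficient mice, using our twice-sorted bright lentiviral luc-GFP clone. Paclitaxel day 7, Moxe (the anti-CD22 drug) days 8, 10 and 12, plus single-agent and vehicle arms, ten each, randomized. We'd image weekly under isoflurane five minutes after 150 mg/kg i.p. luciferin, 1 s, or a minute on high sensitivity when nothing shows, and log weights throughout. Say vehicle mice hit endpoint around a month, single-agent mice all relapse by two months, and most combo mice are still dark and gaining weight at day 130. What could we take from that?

For leukemia to register, its cells must keep expressing luciferase, receive luciferin, and emit enough light to escape bone and tissue. At the first step, the reporter could be silenced. That is unlikely to dominate in a twice-sorted clone with an integrated construct, and neither drug selects against the reporter. Cells escaping Moxe by losing CD22 would still glow. Luminous relapses in the single-agent arms would also show that expression survives treatment and weeks of growth.

Next, luciferin must travel from the peritoneum to marrow and other sites. Five minutes is somewhat before the usual peak, an occasional injection enters the gut, and bone attenuates the light. These losses could hide a small deposit at one session. However, a failed injection will not recur weekly in most of one arm, the minute-long exposure adds considerable sensitivity, and even a tenfold loss delays detection by only about three doublings.

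Time is the strongest check on both concerns. Reaching endpoint in a month from five million cells suggests, roughly, a doubling time of two to four days. The 118 days after the last dose allow about 30 or more doublings, enough for even a few cells growing at that rate to produce overt disease. Leukemia that had lost its light would still cause weight loss, paralysis or death, so hidden progressive relapse fits poorly with mice that are thriving at day 130.

The result would show that paclitaxel plus Moxe produces durable remission, plausibly cure, in most mice in this KOPN-8 model, whereas either drug alone at these doses only delays progression. It would be consistent with synergy, without establishing the mechanism or extending to other leukemias. Terminal marrow flow cytometry for human CD19, or human-specific PCR, would strengthen a claim of eradication, but the durable remission stands without it.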